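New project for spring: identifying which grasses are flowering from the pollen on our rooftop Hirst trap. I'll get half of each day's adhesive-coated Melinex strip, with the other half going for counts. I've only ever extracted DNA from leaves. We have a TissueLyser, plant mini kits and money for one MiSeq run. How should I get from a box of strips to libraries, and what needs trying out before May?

I'd bead-beat the strips directly, use your plant kit and sequence ITS2, accepting that some grasses will only resolve to genus or species group.

1. Freeze the halves individually at −20 °C, cutting with clean blades.
2. Beat in lysis buffer with 0.5 and 1 mm zirconia beads, twice for 2 minutes at 30 Hz. Finish the kit, eluting in 50 µL.
3. Amplify in triplicate with tailed plant-specific primers, pool, clean and dual-index. Include blank tape and a known grass mixture.
4. Sequence at 2 × 300 with about 15% PhiX. One run comfortably covers 150 samples.

Before May, test coated tape spiked with 10, 100 and 1,000 grains, checking rupture microscopically and adhesive inhibition by dilution. Compare with the same loads without tape, since adhesive that clumps during beating may cost you DNA. If sensitivity is poor, pool three days. Check that your local grasses have reference sequences too.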